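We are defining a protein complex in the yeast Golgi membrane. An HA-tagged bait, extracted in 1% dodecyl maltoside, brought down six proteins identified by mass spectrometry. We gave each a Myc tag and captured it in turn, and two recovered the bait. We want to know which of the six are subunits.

Consider what produces each signal. A pull-down needs an accessible tag and contacts that survive capture. Either could fail in one direction, so a failed reverse pull-down cannot exclude a subunit. A native gel needs no capture, and assembled subunits travel together, so co-migration should lead. Extraction still comes first, however, and detergent can remove one subunit while leaving the rest assembled. The procedure follows from this.

1. Solubilize crude membranes mildly, run native PAGE, and blot for both tags.
2. Include untagged cells for each antibody, since anti-HA alone can give a large band resembling a complex.
3. Accept candidates that reproducibly co-migrate and specifically co-precipitate in either direction. Co-migration alone is provisional.
4. If a band is missing, titrate the detergent down, here to below 0.08%, before retagging or excluding anything. Call a candidate associated if it still only co-precipitates.

Experience differs between laboratories, and a tightly bound client could pass. Check doubtful assignments by depleting a known subunit and following the candidate on native and denaturing blots.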